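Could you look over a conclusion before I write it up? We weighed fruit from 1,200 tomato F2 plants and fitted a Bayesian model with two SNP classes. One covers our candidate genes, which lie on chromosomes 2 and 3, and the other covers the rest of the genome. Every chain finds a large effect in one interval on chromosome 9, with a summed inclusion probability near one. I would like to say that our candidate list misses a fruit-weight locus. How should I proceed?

Linked SNPs share signal, so a model can assign small effects from inside an annotation to correlated markers outside it. That matters when a claim rests on a mass of tiny outside effects. Your effect is large, well supported and on a chromosome with no candidates. Chromosomes assort independently in an ordinary F2, so your candidates cannot account for it.

Go ahead and report a missed locus. Give its interval, effect size and summed inclusion probability, and then examine the genes within it. This conclusion needs no calibration by simulation.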